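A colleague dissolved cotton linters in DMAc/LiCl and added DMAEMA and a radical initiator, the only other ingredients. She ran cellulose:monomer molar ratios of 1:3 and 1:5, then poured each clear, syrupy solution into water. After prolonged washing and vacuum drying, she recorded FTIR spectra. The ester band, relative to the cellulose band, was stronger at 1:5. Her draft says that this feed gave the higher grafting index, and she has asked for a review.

An ester band counts all the PDMAEMA in a solid, whether or not it is attached to cellulose. The review therefore turns on whether her washing could remove the unattached polymer.

Washing fails when a divinyl crosslinker, such as methylenebisacrylamide, has produced insoluble microgel particles. Water regenerates cellulose around them, and they can inflate the band ratio tenfold or more. Such a mixture needs fivefold dilution with DMAc/LiCl, centrifugation and filtration before it meets water.

Her recipe contained no crosslinker. The free PDMAEMA consists of soluble chains, and the clarity of her solutions is consistent with that. Direct precipitation was the right choice, and she can keep the same routine for her replicates:

1. Pour each reaction into a large excess of stirred deionized water.
2. Soak the solid at room temperature for about five days, changing the water every two days, to remove solvent, salt, monomer and free chains.
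3. Dry it under vacuum until its mass stops falling.
4. Record each spectrum with the same settings and baseline treatment.
5. Calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹), the ester intensity divided by the glycosidic intensity.
6. Compare the difference between feeds with the scatter among replicates.

Her reading of the spectra is sound, provided that the difference exceeds that scatter. She is also right to call R an index, because a mass percentage would require calibration against known blends. The draft should mention that some chains may remain entangled after washing, so FTIR alone cannot establish covalent attachment. With that sentence added, she can go ahead without changing her workup.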